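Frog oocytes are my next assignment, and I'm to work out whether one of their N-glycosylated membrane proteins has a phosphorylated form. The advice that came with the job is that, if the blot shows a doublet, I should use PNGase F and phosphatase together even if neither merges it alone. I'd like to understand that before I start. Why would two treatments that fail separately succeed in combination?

The reason is unsettled. Glycans may hide the effect of the phosphatase, or the denaturation and buffers that accompany PNGase F may simply let it act. So I shouldn't treat a merger as proof that sugars shield the phosphate.

The effect itself is real: an N-glycoprotein overexpressed in cultured human cells can stay double after either enzyme and run as one band after both. An endogenous frog protein lies outside that evidence. I'll count negative single digests as inconclusive, without assuming that the combination will merge anything.

Both explanations lead to the same bench work. I need four portions of extract, receiving no enzyme, phosphatase, PNGase F, or both. I'll denature and buffer them identically, add protease inhibitors, and follow the suppliers' instructions with deglycosylation first. My gel has to resolve the smaller products, especially in the last two lanes.

If only the combination merges the pair, I'll repeat it with orthovanadate, which should keep two bands if dephosphorylation is responsible. With that result, I'll report phosphorylation as the likely source of the doublet.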